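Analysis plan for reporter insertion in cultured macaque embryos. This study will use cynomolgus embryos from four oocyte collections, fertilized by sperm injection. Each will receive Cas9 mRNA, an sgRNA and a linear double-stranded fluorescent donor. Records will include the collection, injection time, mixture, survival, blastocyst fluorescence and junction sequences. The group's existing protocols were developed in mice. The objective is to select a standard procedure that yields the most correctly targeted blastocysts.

Cynomolgus knock-in rates tend to fall from the zygote through the 2-cell and 4-cell stages, so the mouse practice of delaying injection would sacrifice yield. Two-pronuclear zygotes will therefore be our standard. To test transient suppression of competing end joining, each collection will be split between CasRx with POLQ guides and CasRx with control guides. We will divide positive blastocysts, confirmed at both junctions, by embryos injected, and compare arms within collections. Because evidence for the stage ranking is limited, later injection remains eligible, but only if it surpasses a concurrent zygote arm.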